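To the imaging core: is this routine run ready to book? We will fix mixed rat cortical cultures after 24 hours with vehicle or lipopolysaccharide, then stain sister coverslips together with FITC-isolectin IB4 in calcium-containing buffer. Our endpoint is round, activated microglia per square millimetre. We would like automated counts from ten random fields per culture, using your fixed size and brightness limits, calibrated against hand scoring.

The usual concern with this lectin is its need for calcium, which your buffer supplies.

The plan does resemble a risky design, in which one probe surveys something with several forms, and those outside its reach are scored as absent. Short PCR targets likewise undercount papillomavirus integration, because they miss breaks elsewhere in the viral genome. With IB4, ramified microglia can fade into the astrocyte layer and deflate a total. That error requires the faint form to be part of what you want counted, however, and your endpoint includes only round cells.

Please go ahead. Totals in these cultures belong to Iba1 or CD11b, but the round, activated subset is just what IB4 labels brightly. We will hold the settings constant across both groups and report round IB4-bright cells per square millimetre.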